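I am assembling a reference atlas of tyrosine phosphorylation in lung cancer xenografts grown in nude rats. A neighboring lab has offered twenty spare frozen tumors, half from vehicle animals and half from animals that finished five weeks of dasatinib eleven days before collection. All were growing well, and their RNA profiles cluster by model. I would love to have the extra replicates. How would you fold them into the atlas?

Build the reference from the vehicle tumors only. Prolonged dasatinib can depress phosphorylation of Src family kinases, their substrates and other targets for one to three weeks after dosing stops, so pooling could drag your baselines down. Rapid clearance, healthy growth and similar transcriptomes do not establish recovery.

Profile the exposed tumors separately, expressing each site as log2(treated intensity / same-model vehicle mean). Look for a joint drop in Src family, CDCP1, tensin, DDR1 and ephrin receptor sites. Persistence is not established in rat lung cancer xenografts, and this comparison will check it.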